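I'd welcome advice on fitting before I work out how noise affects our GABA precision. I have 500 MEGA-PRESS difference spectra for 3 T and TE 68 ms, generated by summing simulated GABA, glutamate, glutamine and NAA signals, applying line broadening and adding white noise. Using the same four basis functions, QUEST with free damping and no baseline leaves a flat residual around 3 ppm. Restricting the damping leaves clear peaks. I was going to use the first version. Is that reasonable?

Yes, go with free damping. A flat residual misleads when spectra contain signals missing from the basis. In living brain, these are co-edited macromolecules and a feature at 3.2 ppm, and GABA can broaden to take in both. You built your spectra from the very four functions you are fitting, so there is nothing of that kind to take in. Here the residual means what it ordinarily does, and the restricted fit probably fails because it cannot reach the broadening you applied.

Fit all 500 spectra with free damping and no baseline, using the same lineshape as in the simulation. Confirm that the residual standard deviation matches the added noise and that the fitted widths agree with your inputs. Then, at each noise level, subtract the true GABA amplitude from each estimate. Report the mean of those errors as bias and their standard deviation as precision. You need no additional component, though you should describe the result as the precision attainable when noise is the only source of error.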